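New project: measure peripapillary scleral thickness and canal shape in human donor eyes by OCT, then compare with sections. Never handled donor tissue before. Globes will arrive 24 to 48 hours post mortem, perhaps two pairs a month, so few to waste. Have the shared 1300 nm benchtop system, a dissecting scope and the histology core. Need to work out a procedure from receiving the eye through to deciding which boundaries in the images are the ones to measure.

I'd image each eye fresh at a set pressure, fix it at that pressure, then rescan before sectioning. Rehearse on pig eyes first, since your main obstacle is penetration: peripapillary sclera is roughly 1 mm thick, near the limit at 1300 nm.

Arrange ethics and biosafety approval, hepatitis B vaccination and donor serology, and handle everything as infectious. Request whole globes with a few millimetres of nerve, shipped moist at 4°C. On arrival, record post mortem time, laterality and axial length, and place a superior suture, using the oblique muscle insertions for orientation.

Work that day. Clear the fat, trim the dura and cut the nerve nearly flush. Bisect at the equator, remove vitreous and peel away retina and choroid, trimming around the disc without pulling. Clamp the shell to a saline chamber with a reservoir 20 cm above it (15 mmHg). Allow 20 minutes to settle, keeping it moist, as soaking swells sclera.

Scan about 6 by 6 mm at 10 to 15 micron spacing from outside, then unmounted from inside, with ink marks and sutures for registration. Divide optical depth by about 1.4 and correct for surface refraction. Remount, fix in 10% neutral buffered formalin for 24 hours, and rescan. Ask for 5 micron sections through the canal every 100 microns, along a marked meridian, stained with Masson's trichrome. Paraffin is convenient but shrinks tissue, so use resin if absolute dimensions matter most.

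Measure thickness perpendicular to the inner scleral surface, every 250 microns from the canal, excluding dura and reporting the thin flange separately. Fit ellipses to the anterior and posterior scleral canal openings. Be wary of taking a dark band beside the canal as its wall, since birefringent scleral collagen changes the light's polarisation and can make intact tissue look dark. If your system records two polarisation channels, sum their intensities to remove this effect. Use the first two pairs to match these boundaries to sections, then freeze the definitions and keep those that two masked observers can reproduce.

If the far surface stays invisible, record it as missing. Glycerol clearing can reveal it but alters thickness, so high frequency ultrasound is the better fallback.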